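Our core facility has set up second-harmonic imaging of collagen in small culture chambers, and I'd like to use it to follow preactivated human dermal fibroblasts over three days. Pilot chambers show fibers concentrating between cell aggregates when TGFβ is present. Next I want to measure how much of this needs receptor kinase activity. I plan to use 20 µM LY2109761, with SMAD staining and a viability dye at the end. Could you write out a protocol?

Second-harmonic signal rises as cells pack and align collagen fibrils, whichever pathway makes them pull. LY2109761 can quiet that pulling near 2 µM, yet restart it through MEK–ERK at 20 µM, even without TGFβ. SMAD remains silent and the cells remain viable, so your plan could make a necessary receptor appear irrelevant. Steps 2 and 3 matter most.

1. Confirm a clear separation between preactivated cells with and without TGFβ in the chamber. Keep aggregate spacing, laser power, polarization and detector settings fixed.

2. Replace the single dose with 0.25, 0.74, 2.2, 6.7 and 20 µM. Add the compound 90 minutes ahead of TGFβ, and bring every chamber to the same DMSO content, no higher than 0.2%.

3. Prepare chambers that receive inhibitor but no TGFβ, always including the top dose. Any gain over vehicle indicates remodeling caused by the compound.

4. At 72 hours, average the signal through the stack in a fixed, cell-free region between aggregates.

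5. Calculate (T − D)/(T − C), where T is TGFβ alone, D is TGFβ with inhibitor and C is vehicle. Look for inhibition that climbs and then falls before you fit any curve.

6. In sister cultures, measure phospho-ERK over total ERK, SMAD activity and death. Answer your question at the lowest dose that shuts off SMAD and reduces remodeling without increasing ERK activity or death.

7. If fibers still concentrate at a high dose, reduce the dose first. Then see whether a nontoxic amount of the MEK inhibitor PD0325901 removes the high-dose effect. This tests MEK dependence only, since TGFβ-driven remodeling needs MEK too.

Treat these concentrations as starting points, because they rest on little replication in one system. The turning point is uncertain enough that 10 µM may already be too much, and the presumed off-target action has not been identified.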